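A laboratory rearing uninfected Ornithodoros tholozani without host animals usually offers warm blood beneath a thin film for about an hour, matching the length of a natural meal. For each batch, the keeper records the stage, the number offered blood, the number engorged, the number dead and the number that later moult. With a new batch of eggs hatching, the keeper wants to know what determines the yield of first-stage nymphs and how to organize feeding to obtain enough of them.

A larva of this species must engorge before it can moult. If N larvae are offered blood, a fraction E engorge, and a fraction M of those moult, then:

Nymphs obtained = N × E × M.

When E is near zero, neither extra eggs nor better incubation helps much. On a membrane, E is itself the fraction that attach and reach blood, multiplied by the fraction of those that fill. Larvae appear too small to attach readily, so the first factor limits everything after it, however closely the session matches a natural meal.

The remedy is therefore to remove the barrier. Because these larvae survive overnight immersion in blood and engorge there, the procedure becomes the following.

1. Store larvae at 25°C and 80% relative humidity in the dark, and use them 14–32 days after hatching.
2. Submerge five in 100 µL of heparinized bovine blood in a conical 1.5 mL microcentrifuge tube. The blood must test negative for *Borrelia* by PCR and be at most seven days old.
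3. Incubate overnight in a water bath at 35°C.
4. Take off the blood, rinse three times in phosphate-buffered saline, and dry the larvae on tissue.
5. Return engorged larvae to storage conditions, one per tube, under lids with two holes covered inside by breathable tape.
6. Try unfed larvae again after a week.

Calculate E as engorged divided by exposed, mortality as dead divided by exposed, and M as moulted divided by engorged. These denominators separate failure to feed from failure to develop.

The argument explains why immersion helps, but it does not make these settings optimal, and the gain over membranes has not been quantified. Run a few tubes, log their immersion hours, and increase N only after obtaining nymphs.

Later stages can use Parafilm coated with dog-hair lipids, for an hour at 37°C, although the film should be perforated for first-stage nymphs.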